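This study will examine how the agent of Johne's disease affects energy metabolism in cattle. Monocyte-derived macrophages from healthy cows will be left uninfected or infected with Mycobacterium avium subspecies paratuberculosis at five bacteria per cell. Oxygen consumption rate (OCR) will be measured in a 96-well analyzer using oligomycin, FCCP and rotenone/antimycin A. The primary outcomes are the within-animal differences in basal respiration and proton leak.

Conventional analysis subtracts each well's OCR after rotenone/antimycin A from its earlier rates, which fails if the injections themselves raise the background. This can occur when heavily infected macrophages have first received FCCP. Both primary outcomes would be underestimated, possibly to below zero, and suppression would be overstated. Evidence is sparse and comes from human cells, so a pilot using the following design will establish whether bovine cells need a correction.

**Allocation.** Each animal and condition will have six standard wells and six reference wells on the same plate. Following baseline readings, standard wells will receive all three injections. Reference wells will receive oligomycin, vehicle and rotenone/antimycin A on an identical schedule. Extracellular bacteria will be washed away beforehand, and the final wash will be assayed.

**Decision rule.** Raw traces will be inspected, and the two sets must agree before the second injection. If their final rates also agree, conventional subtraction will be retained. If standard wells finish higher, reference wells will be included throughout the study.

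**Primary outcomes.** Using rates normalized to cell count, the background B will be the mean of the reference wells' minima after rotenone/antimycin A. It will be calculated separately for each animal and condition, because infection can elevate it independently of FCCP.

- Basal respiration = last baseline OCR − B.
- Proton leak = minimum OCR after oligomycin − B.

**Quality control.** Leak must fall between zero and basal respiration. Negative values will be neither deleted nor set to zero. Any run lacking reference wells that ends above baseline will be repeated with them.

**Secondary outcomes.** ATP-linked respiration, the fall after oligomycin, requires no adjustment. The correction is unvalidated for maximal respiration, so the FCCP peak will be reported both minus B and minus the same well's final minimum. Spare capacity will be flagged as possibly including non-mitochondrial consumption.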